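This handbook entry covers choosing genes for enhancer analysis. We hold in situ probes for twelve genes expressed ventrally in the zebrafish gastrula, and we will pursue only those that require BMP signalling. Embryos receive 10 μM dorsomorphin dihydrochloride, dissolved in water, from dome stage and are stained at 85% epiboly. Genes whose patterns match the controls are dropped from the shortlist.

1. Remove chorions from treated and control embryos before dosing. Leaving them on reportedly weakens this treatment greatly, so a real BMP target could look unchanged and be discarded. Use 0.5 mg/mL pronase at about 3 hours, until the first chorions collapse on swirling.
2. Rinse three times in E3 to clear the enzyme. Keep embryos submerged over thin 1% agarose and use polished glass pipettes, since they now tear easily.
3. At dome, place about 30 embryos in 5 mL of E3 with 5 μL of 10 mM stock. Give controls water so that only the drug differs.
4. Incubate in darkness at 28°C, then fix at 85% epiboly in 4% paraformaldehyde overnight at 4°C. Stage by morphology, because patterns change quickly.
5. Confirm loss of ventral cyp26a1 before rejecting any gene. Disregard its marginal and anterior domains, which are not the readout.
6. If the response is weak, verify chorion removal first, since extra drug risks off-target effects. The chorion evidence is thin, so test it if needed with intact and dechorionated siblings, each given drug or water.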